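How can a crippled enzyme look healthy? I've been reading about TTLL11, which adds glutamate chains to tubulin. Mutants that grip microtubules poorly still modify an unidentified protein lying between the tubulin bands, so measuring that whole region flatters them. More generally, a readout shared by two sources gets attributed to the familiar one.

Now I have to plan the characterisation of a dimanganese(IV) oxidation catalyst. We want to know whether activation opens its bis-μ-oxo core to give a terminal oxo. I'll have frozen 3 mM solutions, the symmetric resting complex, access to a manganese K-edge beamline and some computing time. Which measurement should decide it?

Pre-edge growth tempts me, but it too is a readout with more than one source. The terminal oxo would be my tubulin, and unequal bridges my middle band, making an intact core look opened. I couldn't simply draw a tighter box, because either might account for all the growth.

In diiron(IV), a closed core's calculated area can climb about fourfold through distortion, into the open-core range, so the decision falls to metal separation and Mössbauer equivalence. For manganese that's only a suspicion, and Mössbauer isn't available. I'll calculate areas and distances afresh for symmetric closed, distorted closed and open models, then collect EXAFS before and after activation. I'll claim opening only if Mn–Mn lengthens beyond what the closed models allow.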